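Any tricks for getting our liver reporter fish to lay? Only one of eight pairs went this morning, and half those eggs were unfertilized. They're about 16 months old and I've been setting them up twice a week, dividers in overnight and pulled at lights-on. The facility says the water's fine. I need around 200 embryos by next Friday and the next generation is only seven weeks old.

Your fish are probably showing their age, and spawning twice weekly may be tiring them. Outcross them to wild types aged 4 to 12 months, if one reporter copy is enough.

- Rest them for about a week, sexes apart, with extra brine shrimp.
- Set up 10 to 15 tanks with two females per male, mostly reporter males with young females. A few reciprocal crosses will show which sex is failing.
- At lights-on, refresh the water and tilt the inserts to create shallows.
- Aim for 500 eggs, since heterozygous parents pass the reporter to only half.

Leave a backup morning, and allow about three days for liver fluorescence if you must sort by Friday. Your juveniles won't be ready, so ask the facility now about IVF as a fallback.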